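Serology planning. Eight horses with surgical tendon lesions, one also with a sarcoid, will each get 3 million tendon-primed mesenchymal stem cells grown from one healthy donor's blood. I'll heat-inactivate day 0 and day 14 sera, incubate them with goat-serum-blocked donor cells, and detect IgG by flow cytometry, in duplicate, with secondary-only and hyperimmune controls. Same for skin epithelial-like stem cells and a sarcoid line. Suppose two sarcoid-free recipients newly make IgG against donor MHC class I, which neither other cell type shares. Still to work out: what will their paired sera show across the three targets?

This is essentially a flow crossmatch, a method developed on fresh lymphocytes. It relies on targets that display plenty of MHC class I and carry little else that serum IgG would bind, so I need to ask whether cultured cells meet those conditions.

Equine mesenchymal stem cells generally express class I, although priming can lower it. It would have to fall close to the detection limit to hide a real response, and indirect staining is sensitive. Day 14 is a reasonable time to see new IgG, even if the peak comes later, and heat inactivation leaves IgG binding intact. A clear hyperimmune signal would be reassuring, especially if that serum recognises the donor's class I.

Unlike fresh lymphocytes, cells grown in fetal bovine serum carry bovine proteins, and many horses already have antibodies to these, probably from vaccination. If that is the medium here, all three targets could stain at day 0, and neither goat serum nor the secondary-only control would reliably deal with it. However, stable background is accounted for by comparing each horse with itself. To spoil the pattern, it would have to swamp the alloantibody signal or be strongly boosted by the injection. With one small dose of washed cells, I think that is the less likely outcome. A rise on all three targets would flag it, and I would then preabsorb the sera with bovine serum proteins.

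I expect both horses to show a clear increase in IgG binding to the donor mesenchymal cells from day 0 to day 14, with binding to the epithelial-like cells and sarcoid line staying near their own baselines. Those baselines need not be as low as the secondary-only control, so I would compare paired fluorescence within each target. The other horse's sarcoid has no bearing on these two. The pattern would fit donor-specific alloantibody, although it would not by itself identify class I as the antigen.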